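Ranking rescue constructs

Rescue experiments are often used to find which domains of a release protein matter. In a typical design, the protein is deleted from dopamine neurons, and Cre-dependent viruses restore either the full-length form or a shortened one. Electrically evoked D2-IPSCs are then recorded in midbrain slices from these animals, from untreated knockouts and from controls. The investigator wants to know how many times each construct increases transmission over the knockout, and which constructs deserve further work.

Fold rescue depends heavily on its small denominator. Norepinephrine axons recruited by the electrode add D2 current in every group, contributing little to controls but potentially about half of the knockout response. At that share, a true threefold rescue appears only twofold. A constant addition preserves the order of constructs, but can push useful ones below a selection threshold. Because the share is only thinly documented, it must be measured in each preparation.

In every group, average three stable peaks before treatment (B). Suppress the axons with the α2 agonist UK14,304, applied at 1 µM for about eight minutes, and average three further peaks (U). Follow with 1 µM idazoxan for a similar period, looking for recovery to distinguish suppression from rundown.

After averaging within animals, calculate fold rescue as mean U(construct) / mean U(knockout). Also report 100 × mean U(construct) / mean U(control), which is more stable when knockout currents approach zero. Comparable values of B − U across groups support a shared, spared input.

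These ratios describe drug-resistant transmission and need not equal fold changes in dopamine release.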